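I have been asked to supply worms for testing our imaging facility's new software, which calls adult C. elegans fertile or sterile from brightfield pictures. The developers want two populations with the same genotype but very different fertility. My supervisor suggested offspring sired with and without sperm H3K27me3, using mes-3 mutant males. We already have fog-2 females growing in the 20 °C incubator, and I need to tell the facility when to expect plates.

Those females would save time, but I might deliver two fertile populations and leave the developers hunting for a nonexistent bug. The sterility is reported to depend on mothers carrying both mes-3/+ and homozygous fem-2(ts), so the feminizer is an ingredient of the phenotype.

I will budget time to establish mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C. L4s go to 24 °C, and their green daughters become mothers once I know they cannot self. Non-green males from the cold stock give unmarked sperm, while their green brothers give marked sperm. Mating and offspring growth both happen at 15 °C.

I can match the image sets by offspring genotype. Even heterozygotes should be mostly sterile after unmarked sperm, so if they look fertile, I will check mothers and incubators before blaming zygotic MES-3.

Before any imaging, I will score three independent crosses by eye. Direct evidence against fog-2 is lacking, but I would adopt it only after testing it beside this cross. Every image folder will record maternal genotype and temperatures.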